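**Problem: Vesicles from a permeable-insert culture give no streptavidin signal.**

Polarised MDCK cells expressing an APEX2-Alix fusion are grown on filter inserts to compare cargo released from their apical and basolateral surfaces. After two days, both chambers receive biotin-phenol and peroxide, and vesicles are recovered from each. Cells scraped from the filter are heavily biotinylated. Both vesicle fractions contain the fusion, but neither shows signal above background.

Dosing the chambers is the natural approach, but it exposes vesicles while they are thinly dispersed in medium, where labelling can fail even as the cells react. Later concentration does not restore the signal. Make the pellets first.

Collect apical and basolateral media separately, without reagents, after about 48 hours with vesicle-depleted serum. Pool inserts as needed. Clear each pool at 300 × g for 10 minutes and 2,000 × g for 20 minutes, concentrate roughly tenfold by ultrafiltration, and precipitate with polymer.

Overlay each undisturbed, unlysed pellet with 500 µM biotin-phenol for 30 minutes, then expose it to 1 mM H2O2 for one minute. Quench and rinse in 10 mM ascorbate, 5 mM Trolox and 10 mM azide before lysis in quencher-supplemented RIPA. Treat the filters on their own.

Dilution is an unproven explanation, and the procedure comes from ordinary HEK293 cultures. Before comparing the two sides, confirm that each gives a smear clearly stronger than its own pellet control without peroxide.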